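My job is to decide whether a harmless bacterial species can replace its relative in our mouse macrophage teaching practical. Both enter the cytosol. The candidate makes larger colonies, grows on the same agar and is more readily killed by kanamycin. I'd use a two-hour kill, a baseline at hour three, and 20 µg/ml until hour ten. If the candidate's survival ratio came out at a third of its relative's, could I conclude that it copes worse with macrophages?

The two species would face two pressures at once, and I already know that they differ in their response to the one I'm not studying. I can ignore that pressure only if it never reaches them. Yet a barrier made of living cells takes in a little of its surroundings all the time, so long exposures are hard to keep external.

Here the unwanted pressure is kanamycin, probably delivered by pinocytosis, and it would push the result in exactly the supposed direction. I might reject a perfectly good substitute for a weakness that my medium had imposed.

So I couldn't draw that conclusion. A maintenance dose this low can lower intracellular counts within seven hours, despite barely killing in medium, and can make equally capable species look unequal. There is no established factor with which to correct the ratio afterward.

I'll confirm that the short kill eliminates both species in medium, follow it with three thorough washes, and incubate with no antibiotics at all. I'll plate supernatants after washing, at intervals and just before lysis. Only if the candidate still lags in those wells, with extracellular counts small relative to the lysates for both species, will I call it the poorer survivor.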